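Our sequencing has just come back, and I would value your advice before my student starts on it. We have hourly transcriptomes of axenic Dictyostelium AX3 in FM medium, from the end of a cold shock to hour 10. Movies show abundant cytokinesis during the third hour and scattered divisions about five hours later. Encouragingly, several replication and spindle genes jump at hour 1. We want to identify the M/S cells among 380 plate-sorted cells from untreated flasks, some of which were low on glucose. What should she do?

She should start with hours 5–7 as M/S and hour 3 as the G2 baseline, excluding hours 0–2 from the contrast. The early jump is misleading, because few of the genes that mark M/S in untreated amoebae take part in it. Cold shock is the likely reason, although that is untested. Following the busiest movie frames would be worse. Growth genes are at their height by hour 3, while the usual M/S transcripts build up before the later, scattered divisions. She could end up with the two phases swapped.

First, she should rescale every reliably detected gene so that its normalized values sum to 100% over the series. Genes whose highest value exceeds their median by more than 1.5 median absolute deviations are then filed under the hour of that value.

Second, she should cluster the sorted cells independently and extract markers, for instance at AUC above 0.8. She is looking for one group marked by cytokinesis and another marked by translation and oxidative phosphorylation.

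Third, she should compare both marker lists with each hour's genes by hypergeometric test, counting only genes measured in both datasets as background. These overlaps decide the windows. This matters especially for you, since the starting hours are thinly supported and may shift in FM.

Fourth, she should keep genes that both peak in the chosen M/S window and significantly exceed the baseline. Their average should rise ahead of the second division and then decline, and ribosomal proteins should not dominate the list.

Finally, she can score the cells, reporting the low-glucose flasks separately. Glucose-deprived cells can express these genes while apparently stalled in late G2. Even in well-fed flasks, high scorers probably include late-G2 cells and may approach a third of the total. The score's accuracy is unestablished, and the clusters that guided it cannot validate it, so a PCNA reporter would be a worthwhile check.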